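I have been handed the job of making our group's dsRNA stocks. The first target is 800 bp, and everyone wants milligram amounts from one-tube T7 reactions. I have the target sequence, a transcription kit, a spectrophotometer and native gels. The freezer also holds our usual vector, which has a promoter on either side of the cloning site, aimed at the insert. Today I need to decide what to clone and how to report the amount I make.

A hasty job with the freezer vector would give the right RNA in needlessly small amounts, and I might mistake that for the kit's limit. Polymerases entering one target from opposite ends probably interfere. Outward-facing promoters with separate target copies should give me about three to seven times as much, so layout is my first decision.

From left to right, I need three leftward terminators (T7, rrnB T1, T7), the target, a leftward T7 promoter, about 225 bp of spacer, a rightward T7 promoter, the target again, and three rightward terminators. Both copies must have sense on the top strand. If I flip one, I will make the same strand twice. Repeats can trouble gene synthesis, so I may assemble the halves separately, and I will verify that both survive cloning.

I will linearize in the backbone, leaving the terminators attached, and incubate 250 fmol of template per 20 µL for two hours at 37°C. Then I will add DNase and RNase T1 before purifying. I cannot skip trimming, because tandem terminators leave single-stranded tails of mixed lengths. Cutting at the outer target ends instead would preserve the layout's advantage but give more apparent multimers.

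Only after cleanup will I read absorbance, since unpaired RNA would inflate it. Micrograms of dsRNA equal A260 × 46.5 × dilution factor × volume in mL. On a native gel I will look for slower bands, which suggest multimers, and shorter duplexes, which long targets can produce. The pilot's full-length yield will set my production volume.

The evidence for this design is narrow, the collision explanation is inferred, and longer incubations might shrink the advantage. Running the old vector alongside my pilot will show what I gain. If we move production into E. coli, I should reconsider, because inward-facing promoters tend to do better there at this length.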